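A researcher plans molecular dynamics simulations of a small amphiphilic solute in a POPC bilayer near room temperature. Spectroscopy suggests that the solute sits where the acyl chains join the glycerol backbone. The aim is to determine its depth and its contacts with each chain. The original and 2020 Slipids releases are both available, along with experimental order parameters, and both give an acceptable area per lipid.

**Question 1. Which release is the better starting point, and why?**

Begin with the original. The update's better headgroup and glycerol order is tempting, but it comes with much poorer sn-1 order and overlapping ester depths, exactly where this solute sits. Area and whole-lipid order error barely register the change.

**Question 2. How should the choice be verified?**

Simulate both without solute, using the same settings. With z measured from the bilayer center, the ester offset |z(sn-2)| − |z(sn-1)| should exceed zero by more than its block-averaged uncertainty. Then evaluate S = ⟨3cos²θ − 1⟩/2 for every C–H bond, where θ is its angle to the normal. Average absolute deviations from experiment separately for each chain and for headgroup plus glycerol. At sn-1 C2 and C3, hydrogens sharing a carbon should agree within 0.02.

**Question 3. What remains uncertain afterward?**

The original describes glycerol less well, and neither release gets the top of sn-2 quite right. Evidence beyond POPC near 300 K is lacking, and the expected offset is a structural inference. Check any chain-specific conclusion by simulating the solute with both releases.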